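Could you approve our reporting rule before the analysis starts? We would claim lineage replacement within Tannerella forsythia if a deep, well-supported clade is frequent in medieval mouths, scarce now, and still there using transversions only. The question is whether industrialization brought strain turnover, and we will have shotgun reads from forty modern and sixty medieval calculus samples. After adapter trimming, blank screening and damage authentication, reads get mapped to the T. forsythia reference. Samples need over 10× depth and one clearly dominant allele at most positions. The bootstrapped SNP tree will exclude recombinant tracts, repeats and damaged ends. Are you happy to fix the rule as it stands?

The tree will summarize base calls from reads that happen to align to the T. forsythia reference. You want its branches to represent lineages within that species. For this to follow, the calls must be accurate, each sample must mostly represent one organism, and that organism must actually be T. forsythia.

The first two links are reasonably protected. Trimming damaged ends and repeating the analysis with transversions address deamination, while blanks and damage authentication address laboratory and recent contamination. The depth and dominant-allele requirements limit noisy calls and mixed genotypes, and masking recombination and repeats removes other sources of misleading branches.

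Species identity, though, is being inferred from mapping alone. Mouths contain other Tannerella, potentially including undescribed species, and with only one reference on offer their reads can align across shared regions. A sample dominated by such a relative could exceed 10× depth, show one clear allele per position and carry authentic ancient damage. Its differences would include plenty of transversions, and several such samples would form precisely the deep, well-supported clade your rule rewards. Short medieval fragments may also cross-map more readily than longer modern reads. I cannot say this has happened, but the rule would report a change in species composition as strain turnover.

I would therefore approve it only with a species-identity condition added now. For any candidate clade, assemble the best-covered samples and compare genome-wide nucleotide identity and aligned fraction with T. forsythia and its relatives, then map all samples competitively against those assemblies and the known genomes. Assembly matters because an undescribed relative would be missing from any reference panel.

If the clade shows identity comfortably above the conventional 95% boundary across most of the genome, and its medieval excess survives competitive mapping, claim lineage replacement. If it falls clearly below, report a shift between Tannerella species and rebuild the within-species tree without it. If identity is borderline or cannot be established, report a declining Tannerella lineage of unresolved rank.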